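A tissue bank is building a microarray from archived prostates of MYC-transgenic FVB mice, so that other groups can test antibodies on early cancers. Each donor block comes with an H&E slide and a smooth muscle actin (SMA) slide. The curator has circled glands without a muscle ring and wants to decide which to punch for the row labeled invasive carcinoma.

Punching every circle would put pre-invasive tissue in the carcinoma row. As these lesions develop, muscle disappears before basal cells do, so cribriform glands can be nearly SMA-free while still in situ. Since both stages can lack muscle, separating them requires the later event. Therefore, stain neighboring sections for keratin 5 or p63, and punch only infiltrating glands with no basal cells on two levels. Microinvasion buds from cribriform lesions and is less atypical than prostatic intraepithelial neoplasia (PIN), so it also follows that you should search their edges without demanding large nucleoli.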